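An immunologist would naturally assume that antibodies boosted by a vaccine will appear on its antigen under the electron microscope. Some are missed, possibly because their weakly bound fragments drop off during purification.

Likewise, a microscopist staining older Toxoplasma cysts may find a protein missing from their rims, because detergent in the buffers has extracted it. In both cases, handling may erase a tenuous association before anyone observes it.

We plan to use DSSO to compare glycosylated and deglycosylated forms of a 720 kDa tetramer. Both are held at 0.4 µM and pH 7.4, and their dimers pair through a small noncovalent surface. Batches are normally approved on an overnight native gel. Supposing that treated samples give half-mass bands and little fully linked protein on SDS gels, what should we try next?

The dimer pairing is our tenuous association, and it faces reagent and electrophoresis much as the others face purification or detergent. Lysine modification may loosen it until the gel separates halves that remain joined in solution. Rejecting on that evidence could waste sound tetramer.

1. Keep the batch, and don't add more DSSO. Scarce links between dimers can reflect a small or lysine-free contact.
2. Compare quenched and untreated protein by size exclusion, at similar concentrations in physiological buffer, resolving half and double masses.
3. Digest the peak matching untreated tetramer, even if it splits again on a gel.
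4. Discard only if too little well-resolved tetramer is recoverable.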